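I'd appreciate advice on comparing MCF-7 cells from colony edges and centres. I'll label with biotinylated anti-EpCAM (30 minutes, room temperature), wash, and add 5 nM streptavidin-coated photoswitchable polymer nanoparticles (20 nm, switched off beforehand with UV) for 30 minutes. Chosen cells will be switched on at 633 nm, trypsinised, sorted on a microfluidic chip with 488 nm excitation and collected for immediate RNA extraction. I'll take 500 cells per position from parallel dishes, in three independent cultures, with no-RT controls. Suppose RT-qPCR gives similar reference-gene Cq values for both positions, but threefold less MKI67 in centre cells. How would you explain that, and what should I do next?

A threefold difference is about 1.6 cycles, which is comfortably measurable from 500 cells if it holds across your three cultures and the no-RT controls are clean.

Could labelling, illumination or sorting have damaged the RNA? To explain this result, the damage would have to fall mainly on centre cells and on MKI67 rather than the reference transcript. Both populations undergo the same labelling, switching, trypsinisation and sorting, so any handling effect is shared. The particles bind at the cell surface, their UV exposure occurs before they meet the cells, red light is mild, and passage through the 488 nm beam is very brief. Substantially greater RNA loss from centre cells would also raise their reference Cq, yet equal cell numbers give similar values. Handling is not a plausible explanation.

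The biology fits well. MKI67 is expressed in cycling cells, especially in G2 and mitosis, and falls as cells linger in G1 or become quiescent. Cells at the edge of an MCF-7 colony have room to spread and divide, whereas crowded central cells tend to slow down.

Your result most likely means that centre cells are proliferating less than edge cells. Next, give intact colonies an EdU pulse or stain them for Ki-67 to map the cycling fraction, which should be higher at the rim, and go ahead with the same sorting workflow for your other genes of interest.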